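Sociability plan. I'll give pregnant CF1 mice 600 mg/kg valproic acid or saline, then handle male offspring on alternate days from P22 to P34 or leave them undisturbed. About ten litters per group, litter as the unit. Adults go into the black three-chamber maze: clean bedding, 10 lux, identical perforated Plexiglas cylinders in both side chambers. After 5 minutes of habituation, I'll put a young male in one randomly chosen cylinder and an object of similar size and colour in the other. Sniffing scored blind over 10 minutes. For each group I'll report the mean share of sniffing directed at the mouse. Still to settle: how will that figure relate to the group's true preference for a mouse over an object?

The share would mislead if something other than the stimulus consistently drew sniffing to the mouse's cylinder. A favourite side is the obvious candidate, especially if valproate makes animals more inclined to stay in one place. To create a false preference, though, that side would have to coincide systematically with the mouse, and I assign the mouse's position at random. A side habit strong enough to swamp the choice could pull scores towards 50%, but matching cylinders, clean bedding, dim light and habituation give little reason for one, and ten minutes is ample for visiting both ends. Ordinary side habits will mainly add scatter.

Using a share allows for differences in total sniffing, blind scoring keeps my expectations out, and averaging by litter stops large litters from dominating.

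Each group's mean share should therefore be a fair estimate of its true preference for the mouse over the object, within the sampling error of about ten litters. A value of 50% means indifference, and higher values mean social preference.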